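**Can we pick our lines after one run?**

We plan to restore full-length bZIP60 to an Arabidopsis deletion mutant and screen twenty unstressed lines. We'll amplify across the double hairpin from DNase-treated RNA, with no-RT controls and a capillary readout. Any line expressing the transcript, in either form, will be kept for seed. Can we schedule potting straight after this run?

**Best answer**

Copying a tightly folded template invites a question, since enzymes can create forms that the sample never held. In some sequencing libraries, for example, the reverse-transcription primer produces bogus tags, possibly because the enzyme copies the primer itself and then switches templates.

Likewise, PCR on unspliced bZIP60 produces a little spliced-size product, probably because of the hairpins. Anyone claiming weak splicing must subtract the signal given by genomic DNA.

That product may well appear in your traces, but it can mislead only a decision that depends on which form was present. Yours doesn't. Whether the small peak comes from spliced or unspliced cDNA, the line expresses bZIP60. Score each line for product, confirm that its no-RT reaction is empty, and pot the positives as planned.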